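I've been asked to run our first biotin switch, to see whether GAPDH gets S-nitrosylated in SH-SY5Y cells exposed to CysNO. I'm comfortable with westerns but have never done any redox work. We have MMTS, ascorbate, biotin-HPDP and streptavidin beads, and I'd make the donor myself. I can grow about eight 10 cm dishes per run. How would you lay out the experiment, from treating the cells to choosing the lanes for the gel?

I'd use two dishes each for vehicle and decomposed CysNO, and four for fresh CysNO, pooling within groups. Split the fresh lysate to run with and without ascorbate, which is your key specificity control.

- Make CysNO just before use by mixing equal volumes of 200 mM L-cysteine in 1 M HCl and 200 mM sodium nitrite. Leave it dark for 10 minutes, neutralize, and measure at 338 nm (about 900 per M per cm). Let an earlier batch decolourize in the light for the decomposed control. Its breakdown products may not be inert, so count it as a negative control only if those cells and their GAPDH signal match vehicle.
- Treat cells with 200 µM for 15 minutes in warm HBSS, since amino acids in medium compete for uptake. Wash gently, as SH-SY5Y lift easily.
- Lyse in HEN (250 mM HEPES pH 7.7, 1 mM EDTA, 0.1 mM neocuproine) with 1% NP-40 and protease inhibitors, but no DTT. Use 0.5 to 1 mg protein per sample, below 1 mg/mL.
- Block with 2.5% SDS and 20 mM MMTS for 20 minutes at 50°C, vortexing often. Precipitate with three volumes of cold acetone and wash three times with 70% acetone.
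- Resuspend in HEN with 1% SDS and label for an hour at room temperature with 20 mM fresh sodium ascorbate and 0.5 mM biotin-HPDP.
- Precipitate and wash again, redissolve, and save 5% as input. Dilute the SDS to about 0.3% in Triton buffer and bind to beads overnight at 4°C. Wash five times with buffer containing 600 mM NaCl, then elute in reducing sample buffer.

Load vehicle, decomposed, fresh and fresh without ascorbate, followed by their four inputs, and probe for GAPDH at 36 kDa. With spare lysate, add a positive control treated directly with 200 µM CysNO.

Work away from sunlight until labelling is finished, as it destroys nitrosothiols and creates false signal. A strong band without ascorbate usually means incomplete blocking, so block longer. If even the positive control is blank, suspect leftover MMTS or old ascorbate.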